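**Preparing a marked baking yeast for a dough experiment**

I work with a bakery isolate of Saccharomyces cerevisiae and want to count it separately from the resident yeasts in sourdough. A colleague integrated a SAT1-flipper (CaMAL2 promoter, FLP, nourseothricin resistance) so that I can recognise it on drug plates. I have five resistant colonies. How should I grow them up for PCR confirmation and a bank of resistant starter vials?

**Best answer**

Build the bank from agar-grown cells. With that cassette in place, S. cerevisiae does badly in nourseothricin broth, so a selective flask may yield very little even from a correct clone.

Streak your five colonies beside the unmarked isolate on YPD plates containing 10 or 75 µg/mL nourseothricin. After two to three days at 28–30 °C, choose a dose at which only the transformants flourish. Make 2 × 2 cm patches on that medium and grow them for another day or two. Scrape them into water for DNA extraction and junction PCR, and into 15% glycerol for vials at −80 °C. Restart vials on drug plates too.

The poor growth is known qualitatively from W303, so try a small selective tube beside the plates if you want to see how your isolate behaves.

Also reconsider this marker for counting. Its promoter leaks on glucose and is induced by maltose, which is plentiful in dough. Cells that excise it will vanish from your resistant counts, so a stable marker would serve that stage better.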